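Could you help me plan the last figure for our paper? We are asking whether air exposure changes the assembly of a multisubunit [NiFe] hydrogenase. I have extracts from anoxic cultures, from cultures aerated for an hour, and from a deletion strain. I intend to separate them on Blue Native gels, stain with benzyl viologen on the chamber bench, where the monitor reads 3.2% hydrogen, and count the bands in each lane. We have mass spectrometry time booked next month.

A quick band count could report that air breaks up a complex that is still intact, and could miss a major form in both cultures. Hydrogen is the substrate and helps reactivate oxidized [NiFe] enzymes. Its dissolved concentration at room temperature is roughly 0.8 mM times its partial pressure in atmospheres, which gives about 26 µM on your bench. Some forms may fail to stain at that level, especially after meeting air, yet stain under pure hydrogen. Base the figure on a gel developed under 100% H2.

1. Load all three extracts equally on two Blue Native gels, using around 200–400 µg of crude protein per lane for a scarce enzyme. Keep the runs chilled and anoxic.
2. Before leaving the chamber, seal the first gel in a gas-tight vessel holding anoxic buffer and 1 mM benzyl viologen. Include tetrazolium chloride if you want permanent bands.
3. Take it to a safely vented gassing station, flush with 100% H2, and hold it under that gas until staining ends.
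4. Record images at intervals with the vessel closed, continuing until nothing new emerges.
5. Give the second gel the same dye and time under chamber gas. A band that air removes only on this gel points to a greater need for hydrogen and is no evidence of disassembly.
6. Use your booking for all active bands missing from the deletion lane, and for slices spanning the anoxic and aerated lanes.

Annotate strong and weak bands by apparent mass, and match them to sums of subunit masses, allowing repeats. Treat assignments as provisional, because active and inactive complexes can run together, small subunits can be overlooked, and electrophoresis may generate subcomplexes. Even if a band is lost under pure hydrogen, claim disassembly only if the subunits shift along the lane.

This advice rests on qualitative evidence from one enzyme, so show both gels. Describe the inventory as forms capable of activity, and use lower pressures for any physiological claim.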